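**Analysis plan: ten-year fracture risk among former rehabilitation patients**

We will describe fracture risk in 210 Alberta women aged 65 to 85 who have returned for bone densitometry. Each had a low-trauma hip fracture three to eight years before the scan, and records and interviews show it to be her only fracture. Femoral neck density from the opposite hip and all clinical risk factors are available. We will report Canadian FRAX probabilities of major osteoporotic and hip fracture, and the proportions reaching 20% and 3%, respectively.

**Rationale.** Canadian FRAX with bone density tends to underestimate risk when fractures more than two years old include a clinical vertebral fracture or number at least two, because its prior fracture input records neither site nor count. Every participant here has one old hip fracture and nothing else. For that history the ordinary estimate is adequate, possibly because age and low bone density already account for survivors' risk. We will therefore use the output without any multiplier.

**Calculation.** We will run the Canadian model for each woman using her age at scanning, femoral neck density and other risk factors, with prior fracture set to "yes". A second analyst will check the entries against source records.

**Summaries.** Both probabilities will be reported as medians with interquartile ranges, overall and by five-year age band. We will apply the 20% and 3% thresholds directly to the calculated values and give the proportion reaching each, with 95% confidence intervals. These categories are descriptive, and treatment decisions will remain with each woman's physician.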